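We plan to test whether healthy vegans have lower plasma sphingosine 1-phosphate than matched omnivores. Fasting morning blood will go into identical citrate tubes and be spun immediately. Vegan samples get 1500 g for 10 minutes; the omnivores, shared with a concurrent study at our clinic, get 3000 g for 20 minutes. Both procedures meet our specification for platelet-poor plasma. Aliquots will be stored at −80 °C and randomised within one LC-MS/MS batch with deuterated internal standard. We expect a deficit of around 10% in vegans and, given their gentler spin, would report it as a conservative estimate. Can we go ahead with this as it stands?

I need to know whether the spin difference can only work against the expected deficit. Fasting, identical tubes, common storage and one randomised batch with internal standard deal with most other handling effects. Centrifugation, however, coincides exactly with diet, so no analysis could separate the two afterwards.

The argument for calling the estimate conservative is that platelets contain S1P. A gentler spin leaves more of them to be lysed on freezing and extracted, raising the vegan values and shrinking the deficit. That direction is reasonable. But both procedures yield platelet-poor plasma, which limits this contribution, so I can't assume that it outweighs everything else.

Could the harder spin raise the omnivore values? It is applied to whole blood, with all its platelets and erythrocytes present. Greater force can promote platelet activation and slight haemolysis, and the longer run adds ten minutes of contact with red cells, which hold a large S1P pool and continually export it to albumin and HDL. Citrate restrains activation and early packing of the cells limits exchange, so I wouldn't expect a huge effect. Still, release of a small fraction of the cellular pool could move plasma S1P by several percent, a large part of the expected 10%, though results differ between labs on whether a harder spin raises it. A platelet count would not reveal this, because released S1P stays behind after the cells have pelleted.

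I therefore have plausible biases in both directions and nothing that establishes which wins. The omnivore protocol is tied to the other study, but the vegan protocol is free to change at a cost of ten minutes per spin.

I wouldn't go ahead as it stands, because there is a real risk that processing creates or inflates the deficit being described as conservative. Spin the vegan samples at 3000 g for 20 minutes too, with the same temperature and brake setting, and report the difference without that label.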